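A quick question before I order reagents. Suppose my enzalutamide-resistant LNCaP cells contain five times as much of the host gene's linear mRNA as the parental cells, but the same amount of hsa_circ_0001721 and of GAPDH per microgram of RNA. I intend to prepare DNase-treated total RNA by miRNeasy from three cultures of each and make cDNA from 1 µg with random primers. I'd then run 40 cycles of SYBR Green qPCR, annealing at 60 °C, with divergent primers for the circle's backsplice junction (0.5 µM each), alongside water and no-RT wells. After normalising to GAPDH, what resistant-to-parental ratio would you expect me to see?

The main difference between your samples is the fivefold excess of linear mRNA, so any signal from that template would not cancel on normalising to GAPDH. Divergent primers, however, point away from each other on the linear transcript and only face each other across the backsplice junction. Ordinary linear cDNA therefore gives no exponential product. Template switching during reverse transcription, or mispriming, could create a little false signal, and your no-RT wells would not reveal it.

We can size that effect. If a fraction f of the parental signal came from linear RNA, your measured ratio would be 1 + 4f. A 1% contribution would give 1.04, and reaching 1.5 would take about 12%. That is unlikely with specific primers at 60 °C unless the circle is barely detectable. A single melt peak and a product sequenced across the junction are sensible checks when you first use the pair.

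Reverse transcriptase can also travel around a circle more than once, inflating its apparent abundance. Here the same circle is copied with the same enzyme and random primers in both samples, so that bias should cancel. The extra host mRNA is a tiny part of 1 µg of total RNA and will not compete appreciably for reagents, and GAPDH is equal by your premise.

I would expect a resistant-to-parental ratio of about 1, with a ΔΔCt near zero and ordinary scatter of roughly 0.7 to 1.4. You can order the reagents as planned, and you do not need RNase R for this comparison. A convergent pair in exons outside the circle would be a useful addition, and should show the fivefold linear increase as a shift of about 2.3 cycles.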